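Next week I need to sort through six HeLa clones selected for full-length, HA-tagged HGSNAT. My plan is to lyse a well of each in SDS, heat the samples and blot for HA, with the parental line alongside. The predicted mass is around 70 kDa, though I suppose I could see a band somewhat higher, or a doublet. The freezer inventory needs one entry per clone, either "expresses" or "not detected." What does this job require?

This is the protein and the preparation for which band names can go wrong. Direct SDS extraction followed by heating puts most overexpressed HGSNAT in a band about a quarter above the 62 kDa glycosylated monomer. That band is probably an aggregate, and it is easily mistaken for a glycoform. If I had to say which species was which, I would run a cold dodecyl maltoside membrane extract, denatured without heat, next to it.

But the inventory only asks whether the protein is there. Whatever the upper band is, an HA signal missing from the parental cells comes from my construct. The quick lysate answers that, so here is what I'll do.

First, I'll grow all six clones and the parental line to similar density, keeping a spare culture of each clone for expansion.

Second, I'll rinse the wells with PBS, lyse in 2% SDS with protease inhibitors, and shear the DNA so that the samples pipette evenly.

Third, I'll measure protein by BCA assay, add reducing sample buffer and heat at 65°C for ten minutes.

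Fourth, I'll load equal amounts beside a ladder, with the parental lysate on the same gel. That lane matters most, because it tells me which bands are background.

Fifth, I'll transfer and stain for total protein, so that I don't mistake a badly transferred lane for a negative clone.

Sixth, I'll block, incubate with anti-HA, wash, add secondary antibody and wash again. I'll take a short and a long exposure to catch weak expressers.

Finally, I'll score any clone with a clear band absent from the parental lane as "expresses," whether that band is high, low or doubled. The others get "not detected," and I'll expand and freeze the positives.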